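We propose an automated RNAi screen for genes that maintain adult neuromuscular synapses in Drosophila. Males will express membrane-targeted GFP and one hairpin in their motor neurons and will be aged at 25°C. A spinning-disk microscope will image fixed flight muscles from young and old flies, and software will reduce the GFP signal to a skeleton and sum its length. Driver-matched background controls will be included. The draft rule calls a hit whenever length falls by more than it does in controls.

Before fixing the hit rule, we will pilot synaptic marker scoring alongside skeleton length. Membrane GFP, like the membrane stain anti-HRP, outlines nerves regardless of their synaptic contents. In females of several flight-impaired mutants, anti-HRP-traced flight muscle nerves hold or gain length with age while the marker-positive fraction of boutons (terminal swellings) declines. Whether our male knockdowns follow suit is an open question, but any that did would be scored as normal.

The pilot will include at least four flies per genotype and age, stained for Synapsin and imaged at constant settings. Software will detect boutons from GFP alone, with blinded review, so that those lacking Synapsin remain in the denominator. Each fly's score will be 100 × Synapsin-positive boutons / all boutons. We will first try a threshold derived from young controls. Age-related changes will be compared with the background's, and flight will be tested separately.

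Motor neuron futsch knockdown does shorten these nerves, so tracing will stay. Length alone will serve only for lines in which both measures fall beyond controls. Lines with excess Synapsin loss and preserved length will count as hits and proceed to staining for postsynaptic dPak.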